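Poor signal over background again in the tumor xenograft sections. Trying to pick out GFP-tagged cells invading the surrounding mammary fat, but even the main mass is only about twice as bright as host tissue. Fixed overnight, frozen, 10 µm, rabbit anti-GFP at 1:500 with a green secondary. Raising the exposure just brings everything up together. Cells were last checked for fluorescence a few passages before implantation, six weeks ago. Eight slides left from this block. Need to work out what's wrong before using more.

My best bet is green autofluorescence swamping a modest signal, though the cells may also have lost GFP. More exposure can't fix either.

I'll spend two slides first, comparing anti-GFP at 1:500 against no primary, both with a far-red secondary and matched exposures. A bright green channel on the control, including host tissue, indicates autofluorescence, which far-red should largely avoid. Far-red background on both implicates the secondary or blocking; background only with primary means titrating toward 1:2000.

Meanwhile, I'll check banked cells by flow and stain a known GFP-positive sample alongside. If that stains but the tumor stays dim or patchy, silencing or outgrowth of negative cells is likely. Then, assuming a human line, I'll switch to human-specific Ku80 or lamin A/C, which also makes single invading cells easier to count.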